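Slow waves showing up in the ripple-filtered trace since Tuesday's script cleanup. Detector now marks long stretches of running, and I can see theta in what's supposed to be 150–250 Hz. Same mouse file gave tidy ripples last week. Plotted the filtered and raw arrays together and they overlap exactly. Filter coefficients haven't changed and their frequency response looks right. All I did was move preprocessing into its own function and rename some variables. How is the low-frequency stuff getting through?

Your "filtered" array is almost certainly the raw signal. Even a poor band-pass would change the trace, so exact overlap with theta still present means the filter is being skipped or its output lost. The detector is then thresholding the large theta waves during running.

The likeliest slip is that the new function returns its input, or that a renamed variable still points to the raw data. Check that the filter's result is assigned and that the same name appears in the return statement. Next, look at the caller, which may ignore the returned value, unpack outputs in the wrong order or overwrite the result later. Functions such as filtfilt return a new array, so calling them without keeping the result does nothing. Finally, if filtering sits behind a flag or inside a try block, a changed default or swallowed error could be bypassing it.

To find out which, restart the session to clear stale variables and run ten seconds of data, keeping an independent copy of the raw input. Print the maximum absolute difference from that copy immediately after the filter call, just before the return, and at the detector input. It should be large at all three, and the bug lies just before the first place it becomes zero. If the first print never appears, the filter isn't being reached. If nothing stands out, compare against last week's script and reapply the edits one at a time.

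Once it's fixed, rerun the same mouse file and confirm that the event count and timestamps match last week's, leaving the coefficients and threshold settings alone. Regenerate everything processed since Tuesday, including cached filtered files and baseline statistics.

It's also worth adding a small test that passes the sum of 8 Hz and 200 Hz sine waves through the whole preprocessing function. Only the 200 Hz component should survive, which will catch this after any future cleanup.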